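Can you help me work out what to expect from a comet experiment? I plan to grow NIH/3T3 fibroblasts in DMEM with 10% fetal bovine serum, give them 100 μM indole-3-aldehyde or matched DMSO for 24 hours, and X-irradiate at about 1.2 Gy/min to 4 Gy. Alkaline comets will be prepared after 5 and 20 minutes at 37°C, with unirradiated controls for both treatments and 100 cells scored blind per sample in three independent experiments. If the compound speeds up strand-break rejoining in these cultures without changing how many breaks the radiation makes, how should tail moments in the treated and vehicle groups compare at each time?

We can start by sketching two decay curves from the same initial damage. Alkaline comets after X-rays mostly report single-strand breaks and alkali-labile sites, much of which disappears with a half-time of a few minutes, leaving a slower component. Our 5-minute sample sits on the steep part, and our 20-minute sample is nearer the floor.

Now suppose we got the wrong answer despite clean unirradiated controls. The step they can't see is repair outside the timed incubation. Delivering 4 Gy takes about 3.3 minutes, and warm harvesting adds more. To hide the effect, that delay would have to use up most of the fast phase, which is unlikely if we irradiate on ice and chill promptly. Modest, matched delays would shrink the tails without reversing their order.

Could immortalisation mislead us? NIH/3T3 cells have altered checkpoint control, but they rejoin strand breaks well, and both groups share that background. It limits extrapolation to primary cells, but doesn't change a prediction about these cultures.

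So we expect lower tail moments with indole-3-aldehyde at both times, after subtracting each treatment's own unirradiated baseline, and both groups should fall between 5 and 20 minutes. As a rough illustration, shortening the fast half-time from five minutes to three would leave about 31% rather than 50% of that component at 5 minutes, and 1% rather than 6% at 20 minutes. The absolute gap should therefore be clearest at 5 minutes and smaller, possibly undetectable, at 20 as both approach baseline. The unirradiated groups should look alike. If we also want to demonstrate that initial damage is equal, we should add a sample irradiated on ice and lysed immediately, where treated and vehicle tails should match.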